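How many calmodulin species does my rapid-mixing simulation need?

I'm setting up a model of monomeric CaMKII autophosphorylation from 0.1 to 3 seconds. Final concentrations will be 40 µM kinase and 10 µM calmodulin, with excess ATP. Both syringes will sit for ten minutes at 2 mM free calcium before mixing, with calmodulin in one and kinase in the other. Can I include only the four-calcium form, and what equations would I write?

Yes, that form is enough. You would want separate lobe kinetics for a fast reaction at limiting calcium, where an equilibrium shortcut using only full calmodulin can predict about 100 times more autophosphorylation. But both your syringes contain 2 mM free calcium. Calmodulin starts loaded and calcium stays saturating, so the ordinary model applies.

1. Define C as free loaded calmodulin, K as free kinase, B as their complex, and P as the phosphorylated complex. Let D be a pair of B complexes and E be a B paired with a P.

2. Write the net calmodulin-binding rate as v1 = kon × K × C − koff × B, using constants for fully loaded calmodulin.

3. Write the net pairing rates as v2 = ka × B² − kd × D and v3 = ka′ × B × P − kd′ × E. Use values appropriate to your construct, and check how your source counts identical partners.

4. Let D react to give B plus P at v4 = kp × D, and let E give two P at v5 = kp × E. Start with kp at about 1 per second.

5. Assemble the equations, here treating calmodulin as staying on phosphorylated kinase during this short run:

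   dC/dt = dK/dt = −v1

   dB/dt = v1 − 2v2 − v3 + v4

   dD/dt = v2 − v4

   dE/dt = v3 − v5

   dP/dt = −v3 + v4 + 2v5

6. Start with C = 10 µM, K = 40 µM and everything else at zero. Integrate to three seconds with a stiff solver.

7. Confirm that K + B + P + 2D + 2E stays at 40 µM, and that the same sum with C replacing K stays at 10 µM.

Plot (P + E) divided by 40 µM as the phosphorylated fraction, and use that curve to choose your quench times.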